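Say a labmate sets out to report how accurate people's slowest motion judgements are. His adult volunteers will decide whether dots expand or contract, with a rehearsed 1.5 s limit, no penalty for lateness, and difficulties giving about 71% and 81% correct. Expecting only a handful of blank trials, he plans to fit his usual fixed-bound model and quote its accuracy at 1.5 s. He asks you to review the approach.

That figure could be too high, and could show a difficulty gap that has actually closed. Under such limits, estimated accuracy can converge near chance at the deadline with hardly any blanks, perhaps through late guessing or a loosening criterion.

Results are mixed across labs, so he should count blanks, plot observed accuracy against response time with confidence intervals, and overlay the model's predictions. He should quote the figure only if the model matches both, with BIC comparable to a rising-urgency version. If the tail is too thin to judge, he should withhold it.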